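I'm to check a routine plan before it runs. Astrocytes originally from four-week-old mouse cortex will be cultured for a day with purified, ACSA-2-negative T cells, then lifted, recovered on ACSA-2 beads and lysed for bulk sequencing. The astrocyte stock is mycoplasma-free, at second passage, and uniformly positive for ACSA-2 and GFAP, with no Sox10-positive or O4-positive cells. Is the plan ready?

A lone marker will choose what I sequence, which makes me pause. Any other lineage bearing it would be collected too, and its RNA assigned to astrocytes. From fresh cortex of this age, ACSA-2 can return about 60% astrocytes and a third oligodendroglia, probably through a shared antigen. That is why such suspensions get anti-O4 beads first.

But those cells have to be in the starting mixture. My stock has no Sox10-positive or O4-positive cells, so it lacks both oligodendroglia and their committed precursors. The only cells I'm adding are T cells that don't bind the antibody. An O4 column would have nothing to remove.

The plan can run as written. I'll block Fc receptors, label with ACSA-2 beads for 15 minutes at 2–8°C, wash, select on the magnet and lyse the eluted cells.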